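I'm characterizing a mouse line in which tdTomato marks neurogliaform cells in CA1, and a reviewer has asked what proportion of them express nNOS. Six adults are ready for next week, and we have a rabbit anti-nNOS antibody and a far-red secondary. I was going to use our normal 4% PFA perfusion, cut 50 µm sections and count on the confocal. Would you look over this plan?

Change the fixative to 1% PFA in 0.1 M phosphate buffer, pH 7.4, and keep exposure brief. Your normal perfusion could cost you around half your positive cells, probably by masking nNOS epitopes, so drop it entirely.

The timing needs a pilot. Give freshly dissected blocks one, two or four hours at 4°C, then use the minimum that leaves structure and tdTomato intact. Evidence is limited and antibodies differ, so include a 4% block in the same staining run. Send the reviewer each animal's 100 × double-positive somata / all tdTomato somata, with the fixation stated.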